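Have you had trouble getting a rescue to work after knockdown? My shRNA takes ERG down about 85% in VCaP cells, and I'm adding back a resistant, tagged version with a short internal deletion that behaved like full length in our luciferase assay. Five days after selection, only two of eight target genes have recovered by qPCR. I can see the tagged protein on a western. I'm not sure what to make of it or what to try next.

Partial rescue is common, and my first suspicion is that the deletion removes something ERG needs at endogenous genes. Luciferase assays can miss defects in chromatin binding or cofactor recruitment. The deciding experiment is to run resistant full-length ERG, with the same tag and vector, beside your mutant and empty vector. If full length rescues and the mutant doesn't at matched levels, you have a real result.

If both fail, check dose next. A tag blot doesn't tell you how expression compares with normal, so probe with an ERG antibody whose epitope you've retained, and stain to see what fraction of cells have nuclear protein. Aim for roughly endogenous levels, using an inducible vector if necessary. Also check that your isoform matches the N-terminally truncated one in VCaP, and move or remove the tag if levels look right.

Timing could contribute, because VCaP cells grow slowly and indirect targets may lag. Sample again at days 10 and 14, keeping androgen conditions constant. Better still, express the rescue before knocking down, so the cells never lose ERG.

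Finally, some of the six genes may be shRNA off-targets. Drop any that don't respond to a second hairpin or siRNA. For those that remain, tag ChIP-qPCR at known ERG sites will separate failure to bind from failure to regulate, with your two rescued genes as comparisons.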